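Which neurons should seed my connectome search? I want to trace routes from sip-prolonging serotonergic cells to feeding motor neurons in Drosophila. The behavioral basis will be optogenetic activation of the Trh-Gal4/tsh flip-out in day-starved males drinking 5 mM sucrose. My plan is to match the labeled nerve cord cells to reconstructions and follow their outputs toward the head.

Add two brain groups to your seeds. That flip-out also labels a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons, and the longer sips belong to the whole labeled set until its parts are tested individually. Starting only in the cord could give you a convincing pathway from the wrong cells. The SEL cells' positional resemblance to sugar-responsive neurons hints at a feeding role, as yet undemonstrated.

Locate your seeds by imaging the tagged effector in several brains and cords, with full-driver and no-effector controls at equal settings. Then trace from all three groups.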